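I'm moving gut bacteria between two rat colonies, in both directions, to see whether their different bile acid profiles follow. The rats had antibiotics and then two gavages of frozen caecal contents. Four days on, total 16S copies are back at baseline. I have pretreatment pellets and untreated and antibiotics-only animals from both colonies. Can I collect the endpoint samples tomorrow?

Please wait, because load rebounds even without a transfer. Allow at least a week after gavage, and sequence your pretreatment pellets to identify colony-specific variants. Treat this round as a four-week pilot, checking weekly against your controls that recipients gain donor variants and lose native ones. Judge each direction separately, since one can fail despite antibiotics.

Co-housing with live donors may speed up later rounds, but do not assume it rescues a failed direction. Its timing of about one day comes from Jackson mice paired with Taconic donors, so verify all timings in rats.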